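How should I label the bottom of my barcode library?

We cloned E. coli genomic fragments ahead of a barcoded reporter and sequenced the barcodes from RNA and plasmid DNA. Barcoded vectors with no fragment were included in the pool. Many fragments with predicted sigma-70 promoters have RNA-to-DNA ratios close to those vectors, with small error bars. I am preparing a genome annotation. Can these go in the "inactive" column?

A barcode's RNA count combines transcripts that start inside the fragment with transcripts that arrive from elsewhere on the plasmid. It also depends on how long those RNAs survive. Each insert can alter read-through and stability, so each has its own background. One that lowers background while supplying a weak promoter can land exactly on the empty-vector ratio. Deeper sequencing will not separate those effects.

Put these fragments in an "unresolved" column, and order a follow-up pool. Pair each with a version of identical length and flanks in which every candidate −10 element has its −7 thymine changed to adenine. Where several face the reporter, include single mutants too, but use the complete knockout as the reference because neighboring promoters can interfere.

Measure all versions in the same pool across independent cultures, then subtract each knockout's mean ratio from its intact partner's. Annotate a promoter when mutation reproducibly lowers the ratio. Otherwise, record no activity detected from the tested elements in that condition. Never share one knockout among different fragments, since background shifts can differ in size and direction.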